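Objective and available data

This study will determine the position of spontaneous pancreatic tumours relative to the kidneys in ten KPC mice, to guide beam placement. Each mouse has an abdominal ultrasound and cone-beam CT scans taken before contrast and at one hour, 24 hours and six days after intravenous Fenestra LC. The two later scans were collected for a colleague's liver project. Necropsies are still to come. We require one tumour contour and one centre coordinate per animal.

The 24-hour scan will be the primary image. Although acquired for the liver, it is expected to show the tumour, because Fenestra LC accumulates slowly in these poorly perfused masses. The one-hour image mainly depicts vessels, and absent tumour enhancement there will not be scored as absent uptake.

A reader will record liver, spleen and kidney intensities, then locate a heterogeneous mass ranging from kidney level to approximately liver level. Anatomy will determine its separation from liver and spleen. Contours will be drawn manually and will retain weakly enhanced regions, which a cutoff could exclude. We will report each contour's centroid and its shortest edge-to-edge distance from each kidney. The six-day image will be assessed for persistence, with the strongest signal expected peripherally.

Because existing evidence is scant and qualitative, we will assume no detection rate. Locations will be checked against ultrasound and dissection, and all failures will be reported. Excised tumours will be imaged with the three reference organs to assess retained contrast. Enhancement will not be taken to distinguish cancer from adjoining diseased pancreas.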